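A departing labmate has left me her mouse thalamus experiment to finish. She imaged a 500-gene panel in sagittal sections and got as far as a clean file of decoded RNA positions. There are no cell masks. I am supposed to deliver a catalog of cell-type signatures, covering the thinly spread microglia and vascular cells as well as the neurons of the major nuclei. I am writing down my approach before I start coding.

A cell type shows up in binned data through genes that vary together, and seeing that takes enough transcripts per bin. Independent component analysis can separate several types sharing a bin. If I chase purity with 10 µm squares, I'll mostly collect scraps of cells and may get many components that amount to one gene apiece. Around 40 µm, even microglia should keep a signature of several markers.

That figure has narrow support, so I'll test it here using 10, 20, 30, 40, 60 and 90 µm grids. For each, I'll discard bins under five transcripts, run sctransform and then FastICA with 100 components, and keep components whose kurtosis tops 3. Within a component, I'll subtract the mean loading from each gene's loading and divide by the standard deviation. Absolute scores of 3 or more mark contributors.

Next I'll chart how often components have just one contributor, or at most three. I want a width safely above where those curves take off, with the thalamic nuclei still distinct. Higher kurtosis on finer grids won't sway me, since it climbs even as the signatures fall apart.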